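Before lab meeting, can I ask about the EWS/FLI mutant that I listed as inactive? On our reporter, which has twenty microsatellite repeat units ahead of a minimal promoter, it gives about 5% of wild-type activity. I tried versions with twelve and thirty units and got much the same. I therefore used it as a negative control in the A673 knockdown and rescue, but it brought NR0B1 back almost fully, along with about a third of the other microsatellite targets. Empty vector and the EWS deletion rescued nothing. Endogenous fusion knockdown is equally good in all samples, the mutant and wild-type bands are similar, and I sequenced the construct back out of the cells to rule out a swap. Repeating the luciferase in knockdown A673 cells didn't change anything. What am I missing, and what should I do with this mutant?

Your reporter is probably understating the mutant. An EWS domain mutant can look nearly dead on isolated repeats, even at several lengths, yet activate the native NR0B1 promoter well and rescue a subset of targets. Your controls cover the obvious artefacts, so I'd stop using it as a negative control and keep it for study.

All three reporters ask the same question: can it activate bare repeats on a transient plasmid? Native sites also have flanking sequences, neighbouring factors, chromatin and enhancer contacts. Neighbouring factors may supply what the mutant lacks, though that is unproven. A second possibility is that it is just weak, and the rescued genes need the least activity. Third, it may maintain enhancers that the endogenous fusion already opened, perhaps helped by the residual protein, without being able to establish them.

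I'd first clone about 1.6 kb of the NR0B1 promoter, including the microsatellite and transcription start site, into a promoterless luciferase vector. Run it beside the same repeat alone on a minimal promoter, with wild type, empty vector and the EWS deletion. Include repeat-free versions to check that activation needs the microsatellite. Activity on only the native promoter implicates the local sequence, while failure on both points towards chromatin or more distant elements, which an integrated reporter could help separate. The native reporter can overstate function, so judge that against wild-type rescue across many targets, ideally by RNA-seq.

Alongside that, titrate wild type in the rescue and run qPCR on about five rescued and five unrescued targets. If low wild type reproduces the mutant's pattern, the explanation is a threshold. If it doesn't, the selectivity is real.

Next, do CUT&RUN or ChIP for the tagged construct and H3K27ac, to see whether the unrescued sites lack binding or are bound but inactive. Compare repeat length and distance to the promoter between the two groups, too. To test establishment, express it in cells that have never had the fusion, such as mesenchymal stem cells. Soft agar is also worthwhile, since partial rescue may not restore transformation, and any colonies would make the rescued third a shortlist of the genes that matter.

At lab meeting, say that it has about 5% activity on isolated repeats but rescues NR0B1 and roughly a third of other microsatellite targets. Use empty vector and the EWS deletion as your negatives, and revisit any conclusions that assumed this mutant was dead. Screen on both reporter designs from now on, including any mutants you called inactive from repeats alone.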